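A virulence database screen is meant to list the disease-associated genes in a bacterial genome. It can find the gene ail in one Yersinia species yet miss it in every carrier of another, probably because the stored sequence is too different. More generally, a detector tuned to one version of something can report its relatives as missing.

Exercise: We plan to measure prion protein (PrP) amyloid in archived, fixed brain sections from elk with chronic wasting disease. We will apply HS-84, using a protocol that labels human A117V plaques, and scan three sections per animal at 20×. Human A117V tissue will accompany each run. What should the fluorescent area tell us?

Solution: The detector is again crossing to a related target, which may lack whatever it recognises. HS-84 is the search, human amyloid the version it finds, and elk amyloid the untested relative. Load could therefore read low despite a bright control.

For elk this is only a suspicion, but oligothiophenes can miss real PrP amyloid. In human F198S cerebellum, HS-84 and pFTAA can leave thioflavin S-positive cores unlit while marking rims that are probably amyloid-β (Aβ). First stain neighbouring elk sections with thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Locate cores without using HS-84, score rims separately, and adopt the dye only if it reproduces the thioflavin-positive, PrP-positive cores.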